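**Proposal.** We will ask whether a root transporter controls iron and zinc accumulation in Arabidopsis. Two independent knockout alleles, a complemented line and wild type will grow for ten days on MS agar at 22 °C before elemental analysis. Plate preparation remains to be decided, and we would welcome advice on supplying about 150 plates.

**Review.** Background mutations would be the standard objection, but your second allele and complemented line answer it.

However, the medium is specified only by name. Products sharing a name can differ in content, and conclusions then follow the supplier. Some powders sold as the seaweed polymer fucoidan consist largely of other substances, whose properties get credited to fucoidan.

Here the discrepancy is smaller but consequential. Bought MS can contain citrate (50 µM in one product), although the formula calls for none. It can reduce seedling iron and generate genotype differences in zinc, so both alleles might show a deficit whose dependence on citrate you would never see.

Please specify MS made from individual salts, with 0, 50 and 100 µM citrate as separate treatments at pH 5.7. Include every line on each, in triplicate, and test the genotype-by-citrate interaction. Keep the supplemented plates even if space is short, because the baseline alone could hide a real defect.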